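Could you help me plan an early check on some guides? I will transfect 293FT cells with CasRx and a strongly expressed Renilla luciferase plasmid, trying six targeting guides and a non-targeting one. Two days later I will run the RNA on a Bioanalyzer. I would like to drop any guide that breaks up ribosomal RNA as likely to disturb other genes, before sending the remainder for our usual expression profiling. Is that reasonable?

Extra peaks appear on these traces when target-activated CasRx cuts ribosomal RNA into shorter pieces. With this enzyme, those fragments do accompany disruption of the wider transcriptome.

The trace misleads when people use it to choose between DjCas13d and hfCas13d against an abundant target. DjCas13d can leave rRNA untouched while hundreds of genes change, so that comparison needs reporter loss for overexpressed targets and ultimately RNA-seq. You are using CasRx throughout and treating fragments as a warning, which is a sound reading.

Transfect replicate wells with the same DNA amounts, and harvest them together at 48 hours. Confirm Renilla knockdown, then load similar amounts of RNA and compare each trace with the non-targeting control. Look for reproducible new peaks and a reduced 28S peak. If the control is also degraded, repeat the preparation before judging any guide.

Go ahead and drop the guides that cause fragmentation, and send the remaining effective ones for the profiling you have planned.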